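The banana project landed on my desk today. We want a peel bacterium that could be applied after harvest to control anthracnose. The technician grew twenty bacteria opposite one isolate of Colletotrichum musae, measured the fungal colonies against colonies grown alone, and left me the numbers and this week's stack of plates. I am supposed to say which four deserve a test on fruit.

Every measurement was taken with the bacterium still present, so none tells me whether the fungus survived. A middling inhibitor might be my best killer. I'll put matching fungal plugs from every plate onto new agar and express their outgrowth as a percentage of control outgrowth, distrusting any zero where bacteria appear. I'll repeat with another Colletotrichum isolate, which may survive what kills this one, and an inactive bacterium, since any neighbor costs some growth. My first picks will largely prevent recovery of one isolate and inhibit the other more than that bacterium does.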